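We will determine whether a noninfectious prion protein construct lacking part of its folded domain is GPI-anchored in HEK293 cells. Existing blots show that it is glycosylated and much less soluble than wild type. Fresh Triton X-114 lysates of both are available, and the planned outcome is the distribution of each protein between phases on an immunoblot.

Aggregation can hold a substantial minority of anchored molecules in the aqueous phase, making native partitioning misleading. Lysates will therefore spend 45 minutes in 3 M guanidine before their first separation. After dilution to approximately 0.5 M, which can still prevent anchor cleavage by the phospholipase PIPLC, we will separate, retain only the detergent phase, and dilute it twelvefold. Digestion and repartitioning will follow. Detergent-phase depletion relative to an undigested sample will count as anchoring. Because support for these conditions is limited, negative results will count only if an endogenous anchored protein shifts.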